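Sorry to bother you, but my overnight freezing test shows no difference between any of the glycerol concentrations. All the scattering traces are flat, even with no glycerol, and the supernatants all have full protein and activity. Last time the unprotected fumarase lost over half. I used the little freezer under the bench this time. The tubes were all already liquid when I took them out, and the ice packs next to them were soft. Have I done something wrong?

It looks as though your samples never froze, and that is probably the freezer's doing. Liquid tubes and soft ice packs mean it wasn't cold enough, and without ice even unprotected fumarase would keep its activity. It might have frozen them and then warmed up, but I would expect some loss in the tubes without glycerol if so. This run therefore can't tell you how well glycerol protects.

Check the plug, door seal and dial, and leave a thermometer inside overnight, ideally one that records minimum and maximum. Tell anyone who keeps things there today, since their reagents may have warmed up.

Repeat with fresh aliquots in the freezer you used last time, keeping the same volumes, tubes, rack and thawing method. Include triplicates without glycerol and an unfrozen set at 4 °C. Look at the tubes after a couple of hours and again before thawing, because small volumes can supercool and stay liquid even at −20 °C. If that happens, freeze the whole set on dry ice and then transfer it to the freezer. Glycerol at around 40% or more can stay liquid at −20 °C anyway.

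Once the unprotected tubes lose about half their activity again, you can trust the comparison. Noticing those ice packs saved you from a wrong conclusion, and you have only lost a night.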